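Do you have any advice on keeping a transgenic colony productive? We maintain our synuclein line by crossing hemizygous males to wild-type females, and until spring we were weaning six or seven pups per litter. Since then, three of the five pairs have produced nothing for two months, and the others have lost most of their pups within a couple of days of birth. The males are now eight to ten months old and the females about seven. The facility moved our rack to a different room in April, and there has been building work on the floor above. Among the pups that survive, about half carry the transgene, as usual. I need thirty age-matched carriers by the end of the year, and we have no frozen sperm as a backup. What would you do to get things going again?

Set up fresh breeders now, in a quieter room. Disturbance from the move and building work is the likeliest cause of the pup losses, with ageing females adding to the infertility. The normal carrier ratio argues against the transgene killing pups.

Give each male two wild-type females aged eight to ten weeks, on the same background, and pair your youngest mature carrier males too. Provide nesting material, a shelter and breeder diet, and leave cages undisturbed from a few days before birth until five days after. Ask the facility to check vibration, night-time lighting and recent health reports.

Check plugs each morning for a week. No plugs, or repeated plugs without pregnancy, suggest replacing the male, especially as some synuclein lines develop motor problems with age. If pups are born but lack milk spots, foster them to a newly littered CD-1 female.

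Thirty carriers means about sixty pups, or ten good litters, and double that for a single sex. I'd mate about fifteen females within the same fortnight, adding soiled male bedding three days beforehand to help synchronise them. Allow at least seven weeks to genotyped weanlings, plus your experimental age.

Book sperm freezing from two or three carriers this week. If there are no pregnancies within a month, ask for IVF, which both rescues the line and gives you an age-matched cohort.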